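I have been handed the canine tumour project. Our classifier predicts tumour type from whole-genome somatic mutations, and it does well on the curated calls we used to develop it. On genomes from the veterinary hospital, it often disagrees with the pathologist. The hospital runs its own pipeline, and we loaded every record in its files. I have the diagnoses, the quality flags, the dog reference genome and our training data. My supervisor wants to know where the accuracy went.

I could write this off as general noise, but then I might miss a single cause. Scattered errors should leave a tumour's pattern readable, whereas one false substitution recurring in the same context could push every dog's prediction the same way. Removing such an artefact can recover something like four-fifths of the loss, with all other failed calls still present. That expectation rests on limited human evidence, so I need to measure it here.

First I will freeze the model and score the same dogs with all calls and with passing calls. Next I will compare the 96-class spectra of failed, passing and training calls within each diagnosis. I am looking for a class inflated across unrelated cancers, especially in single-base repeats.

I will drop each suspect alone, using the flags to spare real mutations, and divide the accuracy gained by the gain from full filtering. The winner must hold up in dogs I have set aside and beat dropping equally many other failed calls. If nothing stands out, I will remove classes cumulatively. Our actual predictions will use full filtering regardless.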